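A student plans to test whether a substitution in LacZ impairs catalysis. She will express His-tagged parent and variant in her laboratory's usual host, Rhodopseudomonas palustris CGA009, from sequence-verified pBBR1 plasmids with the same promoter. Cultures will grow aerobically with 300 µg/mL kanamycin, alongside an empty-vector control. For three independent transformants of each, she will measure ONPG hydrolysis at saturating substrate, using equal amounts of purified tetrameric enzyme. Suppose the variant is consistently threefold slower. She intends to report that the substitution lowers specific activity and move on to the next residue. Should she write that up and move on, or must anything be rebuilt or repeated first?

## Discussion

The first thing I'd ask is whether anything other than the substitution could produce a threefold gap. Differences in plasmid copy number or expression could easily do so in lysates, but she is comparing equal amounts of purified enzyme. Poor assembly could too, but she is using tetramers. A stray mutation is unlikely with verified plasmids and three transformants that agree.

Next comes the host. Any native ONPG hydrolysis would have to survive purification, and the empty vector would reveal it. Shared background would also tend to shrink the gap. The kanamycin concentration looks high, and aminoglycosides can cause mistranslation, but these cells carry resistance, and such doses are ordinary for this naturally tolerant organism. Even if one molecule in a thousand had the parental residue restored by misreading, it would contribute about 0.1% of parental activity. That matters for a nearly dead mutant, whereas hers retains about 33%. Random errors elsewhere in the protein should affect both versions similarly.

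Could the variant preparation simply contain more inactive material? Roughly two thirds of it would have to be inactive relative to the parent, reproducibly, while still purifying as tetramer. That is far beyond normal error in measuring protein concentration. If the substitution itself caused it, or weakened magnesium binding, the result would still be lower specific activity under her assay conditions. Saturating ONPG also makes weaker substrate binding an unlikely explanation.

I'm confident that nothing needs rebuilding or repeating. She should report that the substitution lowers specific activity on ONPG about threefold and move on to the next residue.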